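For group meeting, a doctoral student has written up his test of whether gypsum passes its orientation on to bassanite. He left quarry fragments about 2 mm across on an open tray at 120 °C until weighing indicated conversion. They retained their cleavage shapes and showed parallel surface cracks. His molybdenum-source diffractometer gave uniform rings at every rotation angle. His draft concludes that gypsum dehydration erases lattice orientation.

The data justify that conclusion only for the bulk of these fragments. Although 2 mm seems tiny, it is apparently enough to confine liberated water, even on an open tray. The interior then recrystallizes through solution and loses its alignment. An ordered outer layer contributes too little signal to stand out, and preserved cleavage shapes say nothing about the lattice within.

Before revising, he should repeat the experiment with starting material ground finer than 35 µm, heated for sixty minutes at 130 °C. Grinding the fragments he has already baked will not work, since their orientation is already lost.

He should suspend the new product in absolute ethanol, dry it onto carbon-coated TEM grids, and take quick diffraction patterns from several places on several grains. Porous grains that started as single crystals and still diffract as such would argue against his general claim. Any rings appearing during exposure must be indexed, as the beam can produce CaO. He should report each size separately and describe confined water as the likely, unproven explanation.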